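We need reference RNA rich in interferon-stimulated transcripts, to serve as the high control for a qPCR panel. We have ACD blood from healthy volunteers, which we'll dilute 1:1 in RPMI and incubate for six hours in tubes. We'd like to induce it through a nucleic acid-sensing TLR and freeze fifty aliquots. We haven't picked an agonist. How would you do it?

You will be choosing from reagents catalogued by receptor, for use in a matrix that their descriptions may not cover. Ligands for related receptors can be chemically very different, and need not carry their activity equally well from isolated cells into a complete sample. Your candidates divide into oligonucleotides and small molecules. Pick CpG-C on its PBMC record, and you could bank fifty high controls with near-baseline interferon transcripts.

Under the conditions you describe, the oligonucleotides CpG-C and ORN-8L can yield mostly IL-1/NF-κB transcripts with no evident interferon signature, while the small molecules R837 and R848 deliver one. Plasma might be responsible, though this hasn't been demonstrated. Results elsewhere are mixed, so confirm your choice on a small scale.

I would use R848, accepting that inflammatory transcripts will rise too. Titrate it in a little blood, beside an unstimulated tube and a recombinant IFN-α control, and include CpG-C if you would like to compare. Measure IFIT1, ISG15, MX1 and RSAD2, and scale up only a condition that raises all four well beyond twofold.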